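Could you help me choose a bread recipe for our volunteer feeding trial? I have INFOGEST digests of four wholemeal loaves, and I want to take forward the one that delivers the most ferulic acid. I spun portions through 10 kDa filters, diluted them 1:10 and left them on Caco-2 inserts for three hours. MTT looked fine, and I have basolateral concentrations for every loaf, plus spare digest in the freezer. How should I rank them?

Hold off on ranking, because your winner could be the loaf that made the cells leakiest. At 1:10, a 10 kDa filtrate can sharply reduce electrical resistance (TEER) while MTT stays normal. I would repeat the transport step with 3 kDa filtrates, which cells generally tolerate at that dilution.

Clear the spare digests and a matching water digest at 4,500 × g for 10 minutes. Spin the supernatants through 3 kDa membranes at 4,000 × g for an hour, keeping both spins at 4°C, then filter at 0.22 µm. Assay ferulic acid before and after ultrafiltration, since unequal losses would also distort your ranking.

Apply each at 1:10 in DMEM without serum or phenol red, reading TEER immediately before and after the three hours. Calculate 100 × (treated after/before) ÷ (medium-only after/before). This figure and viability must both reach 80% of control. If a loaf fails, dilute all four further, and don't assume any will tolerate 1:5.

Labs disagree on how well this works, so confirm it on your cells before choosing a recipe.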